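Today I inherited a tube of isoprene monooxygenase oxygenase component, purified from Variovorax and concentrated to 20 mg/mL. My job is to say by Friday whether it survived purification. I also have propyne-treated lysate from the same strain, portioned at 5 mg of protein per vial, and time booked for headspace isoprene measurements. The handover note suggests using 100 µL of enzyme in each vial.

A quick run could wrongly condemn this tube. That volume delivers 0.4 mg per mg of lysate protein, when rescue can already fail at 0.25. Too much oxygenase can slow the whole reaction, probably by sequestering the partners that the lysate provides. I will aim for 0.1 × 5 = 0.5 mg, or 25 µL. Since that ratio is only a thinly supported guide, I will also try 0.125, 0.25 and 1 mg against treated lysate alone. If all stay flat, I will go lower or add equimolar ferredoxin and coupling protein before judging.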